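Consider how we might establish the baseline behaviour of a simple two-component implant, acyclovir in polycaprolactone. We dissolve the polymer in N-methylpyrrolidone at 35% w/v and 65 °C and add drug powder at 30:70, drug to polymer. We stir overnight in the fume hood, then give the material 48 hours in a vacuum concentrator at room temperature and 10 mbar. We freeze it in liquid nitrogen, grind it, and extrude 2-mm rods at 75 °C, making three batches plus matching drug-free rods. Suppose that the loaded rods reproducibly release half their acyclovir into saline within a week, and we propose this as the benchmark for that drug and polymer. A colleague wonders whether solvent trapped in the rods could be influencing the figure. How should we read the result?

Your colleague's question turns on whether the drying can remove this particular solvent. N-methylpyrrolidone boils at about 202 °C, and its vapour pressure at room temperature is only roughly 0.4 mbar. At 10 mbar it is nowhere near boiling, and it evaporates more slowly still from a thickening polymer mass. You start with up to about 1 g of solvent for 0.35 g of polymer and 0.15 g of drug, or around two-thirds of the mixture. Even removing 90% would leave roughly 15% in the product, and a night in the hood plus this vacuum step is unlikely to do that well. Freezing, grinding and brief extrusion at 75 °C will not remove much more.

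A few percent could matter, and I would expect considerably more. The solvent plasticises polycaprolactone, alters its crystallisation and dissolves some acyclovir. In saline it leaches out and admits water, carrying drug with it and leaving pores. These effects will most likely speed early release. Retained solvent also lowers the true drug content per milligram, so a percentage calculated from the nominal 30% loading would be wrong.

The comparisons you have do not cancel this. Drug-free rods may contain similar solvent and can correct for background absorbance, but they have no drug with which to show a change in transport. Three agreeing batches only show that the process, including its residue, is reproducible.

You should read half release in a week as the behaviour of an acyclovir, polycaprolactone and N-methylpyrrolidone mixture, and not adopt it as the two-component benchmark. Measure residual solvent by GC or proton NMR, and assay the actual drug content. Then make rods by solvent-free melt blending, or with a volatile solvent whose removal you verify, keeping drug particle size and rod geometry comparable. Those rods will give the baseline, and I would expect their early release to be slower.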